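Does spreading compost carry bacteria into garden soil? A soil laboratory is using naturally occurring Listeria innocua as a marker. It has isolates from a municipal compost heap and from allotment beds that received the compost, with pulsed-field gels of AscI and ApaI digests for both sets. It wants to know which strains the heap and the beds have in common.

A shared strain is detected only if at least one isolate from each place reaches the comparison. Suppose that both profiles are required. If digests fail independently with probability f, the chance of losing all k isolates from one place is f raised to the power k, so abundant strains are safe.

However, some L. innocua clones consistently give no ApaI pattern although AscI works. For them, f is effectively one, and the link disappears whatever k may be. Even the heap's dominant strain could go unreported.

The remedy is to admit isolates on their AscI patterns and match these first. Next, separate chance failure from consistent failure by making one fresh plug and digesting it again alongside a known ApaI-positive control. When the control and the AscI digest succeed but ApaI fails again, retain the isolate under its AscI type plus "ApaI non-typeable".

Two absent patterns cannot prove a match, so sequence representatives from heap and beds. How common such clones are in compost is uncertain. Check whether your failures follow AscI types across runs or merely follow bad runs.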